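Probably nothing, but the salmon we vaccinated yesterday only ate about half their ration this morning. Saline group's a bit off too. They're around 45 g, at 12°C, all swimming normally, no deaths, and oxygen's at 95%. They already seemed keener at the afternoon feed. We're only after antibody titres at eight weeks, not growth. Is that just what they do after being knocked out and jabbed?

Yes, that's normal. Crowding, anaesthesia and injection commonly put salmon off their feed, and half a ration the next morning is pretty good going. The saline fish being off too points to the handling, and vaccinated fish usually lag a little further because they're also reacting to the vaccine. With normal swimming, good oxygen and appetite already returning, nothing here suggests a problem.

At 12°C, I'd expect the saline group to be back to normal within a few days. The vaccinated fish can take a week or two, particularly with an oil adjuvant, though yours sound likely to be quicker. A short dip like this shouldn't have any meaningful effect on titres at eight weeks.

For now, feed to appetite in small meals, clear any uneaten pellets and build back to the full ration as they finish what's offered. If you use automatic feeders, turn them down for a few days so the excess doesn't foul the water. Leave any weighing or netting that can wait, and note each tank's rough intake in the log so the recovery is on record.

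I'd only look further if appetite starts falling again or hasn't recovered in about two weeks, or if you see dark, lethargic fish, fungal patches, inflamed injection sites or deaths. In that case, check the water and ask your vet to look at a few.

The most useful thing for your titres is to keep the temperature steady and alike across tanks, since it strongly affects how quickly antibodies develop. Eight weeks at 12°C gives you about 670 degree days, which is a good point to sample, so keep the bleed date as planned.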